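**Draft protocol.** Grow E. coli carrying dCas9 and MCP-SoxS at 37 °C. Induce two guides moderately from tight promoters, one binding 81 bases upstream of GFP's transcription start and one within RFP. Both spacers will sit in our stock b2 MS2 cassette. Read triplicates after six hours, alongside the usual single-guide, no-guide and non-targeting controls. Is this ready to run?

**Comments.** Two RNAs depend on one protein here, which invites trouble if either has a large binding advantage. A plain sgRNA appears to have that advantage over an MS2 guide, and can largely suppress activation even without a target. Evidence across labs is mixed.

Your guides, though, already share a scaffold, so that imbalance is absent. The RFP guide can still repress, because SoxS recruited downstream of a promoter doesn't prevent it. Your routine controls provide all the checking needed.

1. Keep both cassettes and induce as drafted.
2. Read both colours at six hours, subtracting blanks and normalising to cell density.
3. Confirm against the listed controls that GFP rises and RFP falls.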